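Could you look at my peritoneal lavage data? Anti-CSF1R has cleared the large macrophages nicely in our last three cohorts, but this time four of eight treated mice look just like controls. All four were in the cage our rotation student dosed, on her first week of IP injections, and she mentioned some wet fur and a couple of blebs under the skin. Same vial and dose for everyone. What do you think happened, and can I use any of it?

Those four were almost certainly misdosed. Wet fur means leakage, and blebs mean subcutaneous delivery, so they probably received less antibody, more slowly. The same vial worked in the others, which clears the reagent.

1. Keep the controls and four depleted mice, treating the results as supportive because dosing is confounded with cage.
2. Exclude the whole cage for documented injection problems, report that, and show the analysis both ways. Don't count them as controls, since they had some exposure.
3. If you saved serum, a rat IgG ELISA (assuming a rat antibody) should confirm underdosing. If levels match the responders, check sample labels and gating.

Before repeating, have her practise supervised saline injections, log any leaks, and mix treatments within cages. It's a common first-week mistake, and her mentioning it helped.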